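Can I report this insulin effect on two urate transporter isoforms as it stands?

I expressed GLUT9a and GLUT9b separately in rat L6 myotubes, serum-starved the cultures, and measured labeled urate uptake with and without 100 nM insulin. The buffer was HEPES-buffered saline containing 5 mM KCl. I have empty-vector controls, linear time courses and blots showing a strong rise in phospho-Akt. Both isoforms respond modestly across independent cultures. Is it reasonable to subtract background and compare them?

Yes, go ahead with that analysis and keep your buffer.

Ordinary saline does become a concern when this experiment relies on the endogenous insulin receptor of Xenopus oocytes. In those cells, a couple of millimolar K⁺ can hide much of the response and even change which isoform looks more sensitive, so treatment and uptake are done in isotonic K⁺-free medium. Your transporters are in rat myotubes, which respond to insulin at normal K⁺, as your Akt blots confirm. Taking K⁺ away would inhibit their sodium pump and disturb their ion gradients for no good reason.

Normalize uptake to protein, then subtract the empty-vector value for the matching treatment, since insulin may also affect native transport. For each isoform, show basal and stimulated uptake along with the fold change and the difference. Use independent cultures as your replicates, and test the interaction between isoform and insulin if you want to claim that one responds more. You can then report the modest effects as your finding in L6 cells under these conditions.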